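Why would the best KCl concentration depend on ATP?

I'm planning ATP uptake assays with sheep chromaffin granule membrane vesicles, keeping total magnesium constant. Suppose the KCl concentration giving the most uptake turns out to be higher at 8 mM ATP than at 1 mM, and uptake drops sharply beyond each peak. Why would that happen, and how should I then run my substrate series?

That pattern is established in bovine vesicles, where the optimum moves from around 5 to 20 mM chloride. ATP may disturb chloride binding or lower free magnesium, but neither explanation is proven. The drop remains unexplained, and lost membrane potential doesn't account for it.

For sheep, scan 0, 2, 5, 10, 20, 50 and 100 mM chloride in triplicate at both ATP extremes, subtracting 1 µM concanamycin B blanks. Balance with gluconate and regenerate using creatine phosphate and creatine kinase, avoiding inhibitory phosphoenolpyruvate, sulfate and phosphate. Unless one concentration is near both peaks, optimize chloride at every ATP level.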